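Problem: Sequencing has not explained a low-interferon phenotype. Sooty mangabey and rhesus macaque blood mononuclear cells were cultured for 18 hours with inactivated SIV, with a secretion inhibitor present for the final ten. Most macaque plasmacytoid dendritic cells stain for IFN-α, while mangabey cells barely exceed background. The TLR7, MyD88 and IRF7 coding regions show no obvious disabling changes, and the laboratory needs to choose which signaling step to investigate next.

Possible cause: The pathway may be intact. Both species induce IFN-α strongly within two hours, but mangabeys switch it off earlier. An inhibitor added at hour eight arrives after much of their cytokine has left the cells, which mimics defective signaling.

Remedy: Pause the candidate search and re-establish the phenotype.

1. Draw new blood and stimulate the isolated cells at once, handling both species alike.
2. Split each sample, adding brefeldin A (10 µg/mL) at 2, 4 or 8 hours. Stain all cultures at 18 hours, treating the two-hour condition as the main readout.
3. Include unstimulated and microvesicle negatives and a 10 µM CL097 positive.
4. From inhibitor-free wells, measure IFN-α mRNA at 2, 4, 8 and 18 hours. Normalize to a reference gene, then divide stimulated by unstimulated values.

Interpretation: Strong early mRNA, with staining restored by the early block, shows that the cells sense virus. Investigate how the response ends instead. Pursue an induction defect only if the early readouts are also weak across several animals.

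Caution: Holding blood for a few hours may itself suppress mangabey responses. This is poorly documented, so compare fresh and held aliquots before blaming block timing alone.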